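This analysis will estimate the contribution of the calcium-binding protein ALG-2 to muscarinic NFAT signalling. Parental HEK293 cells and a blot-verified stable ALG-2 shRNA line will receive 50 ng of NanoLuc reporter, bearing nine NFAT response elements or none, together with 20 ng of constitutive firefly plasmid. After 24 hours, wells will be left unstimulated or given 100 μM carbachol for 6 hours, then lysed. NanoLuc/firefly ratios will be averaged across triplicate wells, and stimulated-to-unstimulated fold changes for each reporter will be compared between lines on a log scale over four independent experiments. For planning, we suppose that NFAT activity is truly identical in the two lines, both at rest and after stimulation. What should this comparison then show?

Any constant effect of the knockdown on luciferase mRNA processing or protein yield would scale stimulated and unstimulated wells equally and cancel in the fold change. Altered stability could escape this cancellation, but the normally long-lived NanoLuc would need to turn over substantially faster, and there is no good reason to expect that from ALG-2 depletion. The reporter without response elements will reveal any general effect of carbachol on expression.

With identical NFAT activity, both lines should therefore show the same induction of the nine-element reporter, while the control reporter stays near onefold. For each reporter, the between-line difference in log fold change should be zero within experimental error.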